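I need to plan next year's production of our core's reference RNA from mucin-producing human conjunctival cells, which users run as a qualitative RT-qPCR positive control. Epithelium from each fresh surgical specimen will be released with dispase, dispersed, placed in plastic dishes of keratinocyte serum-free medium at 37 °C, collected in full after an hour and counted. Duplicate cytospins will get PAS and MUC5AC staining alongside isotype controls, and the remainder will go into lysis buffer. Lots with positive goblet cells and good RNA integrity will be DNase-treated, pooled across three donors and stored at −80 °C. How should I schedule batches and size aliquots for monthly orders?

The schedule depends on whether each specimen reliably delivers goblet cell RNA. An hour on plastic could sort cells by how quickly they attach, which would matter if I kept only one fraction, but I am collecting everything. Keratinocyte serum-free medium could let other epithelial cells displace goblet cells over days, but an hour is very unlikely to erase their MUC5AC message. Dispase and warming may induce stress transcripts, which should not trouble a qualitative positive control.

Handling could also make goblet cells discharge their mucin and stain weakly. That would tend to make me reject a usable lot, and the cytospins sample the same suspension that I lyse, so I am unlikely to pass one that lacks goblet cells. Genomic DNA is addressed by the DNase step. Donor differences will probably shift Cq between pools, but users only need a clear positive.

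My real uncertainty is supply, since specimens arrive irregularly and I don't yet know their yield. Intact RNA should keep for a year at −80 °C without repeated thawing, so production need not follow the monthly orders. As a working figure, 5 µL at 20 ng/µL provides one reverse transcription with enough cDNA for several reactions. Ten such tubes a month would take 12 µg a year, or 15 µg with a reserve. Four pools would then require twelve passing donors yielding about 1.25 µg each after cleanup, which I can rescale to actual orders and yields.

I'll keep the preparation as written, process each specimen on arrival and freeze its RNA until three lots have passed. I'll aim for one pool per quarter, finishing the first before orders open, and divide each into single-use 100 ng aliquots. Monthly orders will come from the oldest stock, with the next pool due while three months' supply remains.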